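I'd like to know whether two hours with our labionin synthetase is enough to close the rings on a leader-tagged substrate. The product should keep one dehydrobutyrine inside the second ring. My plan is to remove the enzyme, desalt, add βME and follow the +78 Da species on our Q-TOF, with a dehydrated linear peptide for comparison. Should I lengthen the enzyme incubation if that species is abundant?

First test a separate aliquot with iodoacetamide, where +57.02 Da indicates free cysteine. Then identify the ring by hydrolysis, derivatization and LC-MS, because lanthionine plus dehydroalanine weighs the same as labionin.

An abundant βME adduct doesn't prove that your enzyme needs longer. In at least one scaffold, dehydrobutyrine within a finished labionin ring adds βME under mild conditions while its linear counterpart stays unchanged, and yours may behave likewise. If these checks show labionin alone and no free cysteine, keep your two-hour incubation regardless of the adduct.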